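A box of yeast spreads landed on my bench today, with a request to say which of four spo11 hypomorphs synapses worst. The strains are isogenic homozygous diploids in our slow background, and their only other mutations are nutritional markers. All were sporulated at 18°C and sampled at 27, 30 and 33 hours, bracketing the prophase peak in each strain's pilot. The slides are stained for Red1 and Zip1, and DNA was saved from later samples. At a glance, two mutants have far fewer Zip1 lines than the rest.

The first thing to settle is whether anything held these cells in prophase. Thirty hours in the cold reminds me of long ndt80 arrests, in which some severe spo11 alleles build synaptonemal complex (SC) in most nuclei while others barely improve. That probably reflects extra time to make breaks, and it can change the order of a series. But these strains carry only the spo11 alleles and nutritional markers. NDT80 is intact, there is no other block, and 30 hours is simply when this background peaks at 18°C. I can score the slides as they are and read the differences in the ordinary way.

I will start with the 30-hour set. For each strain I will choose at least 100 nuclei in the Red1 channel before looking at Zip1, moving on to further spreads if one runs short. A nucleus with no Zip1 line or just one goes down as having no SC, since a polycomplex can pass for a line. Two or more lines mean partial SC, and lines across the whole nucleus mean full SC.

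Each strain then gets two numbers. The first, (partial + full) / Red1-positive nuclei, tells me how often synapsis occurs. The second, full / (partial + full), tells me how often it is complete.

Next I will repeat the counts at 27 and 33 hours to see whether the order holds. The saved DNA can serve for a physical crossover assay if the strains have suitable restriction site differences, and crossing over should roughly follow SC. I would not substitute fully viable tetrads, which can overstate it about twofold in severe mutants.

If the same allele stays at the bottom, I will report it as the most defective at 18°C. I will state the temperature because many spo11 alleles do better when warm. No new strains are needed for the SC ranking.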